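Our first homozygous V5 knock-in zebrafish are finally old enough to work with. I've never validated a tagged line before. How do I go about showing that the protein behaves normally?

Compare homozygotes with wild-type siblings for protein abundance, location and function. Reaching adulthood is already encouraging, especially if the null is lethal.

1. Confirm the allele. Sequence a fin-clip PCR product made with primers outside the homology arms to verify the frame and exclude unwanted insertions.
2. Incross heterozygotes. Genotype about 100 offspring, expecting a quarter to be homozygous, and score morphology and survival blind.
3. Check size and abundance. Blot three independent pools per genotype, starting with about 20 deyolked larvae each, or use adult tissue. Anti-V5 confirms size, but comparing levels with wild type requires an antibody against the native protein, ideally binding away from the tag. Without one, use RT-qPCR as a partial check or targeted mass spectrometry. Even small tags can sometimes make normal levels look low on a blot, so check a weak or smeared band by native antibody staining or, if your tag is cleavable, by comparing both genotypes with and without protease and trusting the cleaved samples.
4. Examine localization. Compare V5 staining with native antibody staining or the known in situ pattern, using wild types to define background.
5. Test function. Measure whatever goes wrong in the mutant. If you have a null allele, compare tagged/null with wild-type/null fish, which can expose partial loss of function.

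Breed your homozygous females to homozygous males now, too. This tests fertility and removes the maternal wild-type protein that can hide early defects.

Should anything differ, outcross and retest or check a second founder's line before moving the tag, since an unrelated mutation could be responsible.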